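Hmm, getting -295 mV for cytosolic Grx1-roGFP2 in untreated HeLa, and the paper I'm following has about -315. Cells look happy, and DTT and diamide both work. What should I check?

Check the pH and midpoint used in the two calculations first. The midpoint moves about -60 mV per pH unit, so using -280 mV at pH 7.0 when the paper corrected to pH 7.3 or 7.4 would explain the whole gap. Fusing Grx1 to roGFP2 can also lower the midpoint to about -290 mV at pH 7.0. If the paper used that and you used -280 mV, it explains half the gap, so recalculate both with the same value.

If those match, the difference is roughly 24% versus 7% sensor oxidation (taking -280 mV), and I would check these in order.

1. Diamide may give a clear response without saturating, which makes resting cells look too oxidised. Compare 0.5, 1 and 2 mM, wait for a plateau, and wash out any DTT first. Confirm that 10 mM DTT plateaus too.
2. Background at 405 nm can distort the ratio, especially in dim cells. Subtract values from untransfected cells and use medium without phenol red. A potential that varies with expression level points here.
3. Imaging conditions may cause mild oxidation. Compare the first frame of a fresh field with later ones, lower the 405 power, and keep cells at 37 °C with glucose.

Also confirm that your oxidised fraction includes the oxidised/reduced 488 intensity factor, measured on your microscope. Omitting it makes the result too negative, so the paper's value could be affected if they left it out.

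If everything holds, trust your measurement and report it with the pH and the fusion's own midpoint, ideally confirmed by titration. Medium, confluence and HeLa stocks differ, and comparisons within your own experiments are more reliable than absolute values between laboratories.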